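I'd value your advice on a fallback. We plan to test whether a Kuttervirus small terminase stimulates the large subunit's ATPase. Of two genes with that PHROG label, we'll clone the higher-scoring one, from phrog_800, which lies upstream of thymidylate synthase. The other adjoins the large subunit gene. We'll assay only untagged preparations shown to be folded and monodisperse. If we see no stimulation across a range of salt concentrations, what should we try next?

Most people would blame poor protein, but your quality criteria make that a weak first suspect.

I'd go back to the step where a similarity score chose between two claimants to one job. Such scores rank how well each fits its own family. They can't rank the truth of the families' names, so the winner may be an excellent member of a wrongly named group.

Your winner sits with nucleotide synthesis genes, while the runner-up sits where a small subunit usually does. You could spend months adjusting buffers, or decide that this terminase needs no stimulation, having never tested its real partner.

Although the September 2021 release lists phrog_800 as a small terminase, it is probably a deoxynucleoside kinase. It matches structures of those enzymes, which fits its neighbours and explains the apparent duplicate. Compare both candidates with pdb70 now, considering well-covered hits with probability over 80% and E-value under 1e-3. If the kinase match holds, relabel that gene as a putative kinase and record why. Then clone the gene adjoining the large subunit and use its product in your assay.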